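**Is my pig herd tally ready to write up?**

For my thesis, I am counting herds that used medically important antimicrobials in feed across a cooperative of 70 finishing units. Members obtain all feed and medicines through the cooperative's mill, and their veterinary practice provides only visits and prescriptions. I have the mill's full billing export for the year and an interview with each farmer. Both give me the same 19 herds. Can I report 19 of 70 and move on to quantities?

**Best answer**

Yes, you can. What settles it is that your members get all their medicines through the mill.

I would answer differently if the practice also sold premix. Bags bought from a veterinarian are absent from mill billing, and farmers can easily leave a few days of outbreak medication out of an interview. With that arrangement, two matching lists establish only a minimum until you have checked the practice's prescriptions and sales. Your practice supplies no products, so any prescription that was filled is already represented in your export.

Report 19 of 70 herds, which is about 27%, and describe the supply arrangement in your methods so that examiners can see why the billing is complete.

For quantities, multiply each delivery's weight in kilograms by its drug concentration in mg/kg, then divide by 1000 to get grams. Prorate deliveries that straddle the start or end of your year, total them by drug, and divide by pig-years. Present the results as purchases, because billing does not establish how much was actually fed.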